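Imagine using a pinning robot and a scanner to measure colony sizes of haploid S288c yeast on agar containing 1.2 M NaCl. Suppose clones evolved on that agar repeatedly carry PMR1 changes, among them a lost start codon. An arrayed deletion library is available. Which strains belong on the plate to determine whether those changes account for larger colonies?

Selection enriches particular sequences in a particular environment. Recurrence therefore implicates those sequences there, without establishing what removing the gene does. Here the outcomes are opposite: evolved PMR1 start-loss and missense alleles give NaCl resistance, and deletion gives sensitivity, although all resist lithium.

An evolved colony reflects ancestor plus allele plus other mutations. Isolating the allele thus requires ancestor plus that exact change at its native locus.

Build those strains and pin them beside ancestor, evolved clones and deletion, on unstressed and selecting agar. Accept as sufficient each allele whose reconstruction matches its evolved clone.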